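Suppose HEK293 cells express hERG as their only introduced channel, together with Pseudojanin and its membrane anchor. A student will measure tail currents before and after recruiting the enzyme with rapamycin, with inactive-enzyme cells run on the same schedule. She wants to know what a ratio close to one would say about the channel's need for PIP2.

Let I be the undisturbed current, s the fraction surviving construct expression, and r the fraction of that surviving recruitment. Then after/before = (I × s × r)/(I × s) = r, so s is invisible.

That matters for KCNQ1/KCNE1, which these constructs nearly silence before rapamycin. Here the channel is hERG, whose HEK293 baseline is not detectably reduced, so s is about one. Labs' results vary, so confirm this against the control cells' starting pA/pF, keeping small currents. Use the ordinary ratio, and read little change against controls as relative insensitivity.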